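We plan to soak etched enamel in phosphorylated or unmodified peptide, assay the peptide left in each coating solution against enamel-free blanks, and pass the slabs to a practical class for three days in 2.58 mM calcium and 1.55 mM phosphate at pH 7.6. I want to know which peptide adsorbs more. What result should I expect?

**Reply:** That final bath pushes growth hard, and forced assembly often sacrifices order. Strongly supersaturated buffer can leave jumbled mineral on coated and bare enamel, probably by spontaneous precipitation. Anyone judging a template from that mineral should first try about six days in artificial saliva.

To mislead you, though, the deposit would have to influence your measurement. Your samples are collected before the slabs enter the bath. Disordered mineral may well form later, but it cannot change them.

Go ahead as planned, calculating peptide lost from solution per unit of enamel area. Phosphate groups generally strengthen binding to apatite, so the phosphorylated version will probably adsorb more.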